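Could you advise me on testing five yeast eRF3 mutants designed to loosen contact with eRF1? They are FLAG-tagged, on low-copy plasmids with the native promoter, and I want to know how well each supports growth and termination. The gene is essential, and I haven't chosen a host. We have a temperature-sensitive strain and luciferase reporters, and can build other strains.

Your choice determines whether the original protein disappears or merely stops working. A crippled protein can still claim its partners. In neurons, for example, a cadherin unable to stick cells together can arrest migration, probably because its intact tail takes partners from native cadherin.

Heat-inactivated eRF3 may likewise claim eRF1. Your mutants are built to lose that contest, so they could look defective at the restrictive temperature despite being adequate and equally expressed. The explanation is tentative and labs disagree, so check it with your constructs.

Judge them with resident eRF3 depleted. Give the chromosomal gene a doxycycline-repressible promoter, and confirm that the untagged protein disappears on a blot that separates it from yours. Measure growth and read-through there. Run the temperature-sensitive strain alongside, with both at its restrictive temperature, to see whether the host matters. Don't exempt mutants that complement well, as proteins that form dimers or larger assemblies can borrow help from resident copies. Assign a mutant only those defects it shows after depletion.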